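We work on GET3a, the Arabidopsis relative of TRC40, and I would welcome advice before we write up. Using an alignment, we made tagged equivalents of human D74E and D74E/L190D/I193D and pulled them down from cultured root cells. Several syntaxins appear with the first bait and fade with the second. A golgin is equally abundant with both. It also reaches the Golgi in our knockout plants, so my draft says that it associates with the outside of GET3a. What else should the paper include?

That sentence needs another experiment, because neither observation places the golgin outside the groove. Normal localization in a knockout suggests a backup route, but human Sec61β also has one and its trapping still requires the groove. Persistent binding is ambiguous too. The aspartates can shift the groove's preferences, so that ordinary clients leave while golgins with a central transmembrane histidine remain.

Begin with your golgin's membrane anchor. A histidine near the middle would predict just what you saw. Inspect the other candidates too, and calculate their mean Kyte–Doolittle hydropathy. Values near or above 2.05 favor trapping, though not reliably enough to exclude anything.

Then build the decisive control, the equivalent of D74E/L190K/I193K. Run it together with empty vector, wild type and both current baits. Prepare cytosol by ultracentrifugation and leave out detergent and crosslinker. Calculate (client/bait for the mutant) ÷ (client/bait for the trap), and take values above one as seriously as values below it. Back up any mass spectrometry with blots, since true losses can look marginal in proteomic data.

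Your syntaxins, lost with aspartates, fit ordinary groove binding. If the golgin falls with lysines, describe it as a probable charge-sensitive groove client. If it persists or rises with both charges, you can propose a different mode of binding, possibly chaperoning.

Support this with immunofluorescence, looking for a diffuse pool that washes out after digitonin permeabilization. Address pathway dependence in a separate section by depleting GET3a together with its WRB-like receptor and measuring client abundance. A decrease without trapping could be indirect or could reflect scarce precursor.

Finally, say that the electrostatic model is tentative. It comes from a few related golgins in human cells overexpressing the bait, and you will need to test it in plants by mutating the histidine, if there is one. Avoid calling the complex a targeting intermediate on co-purification alone.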